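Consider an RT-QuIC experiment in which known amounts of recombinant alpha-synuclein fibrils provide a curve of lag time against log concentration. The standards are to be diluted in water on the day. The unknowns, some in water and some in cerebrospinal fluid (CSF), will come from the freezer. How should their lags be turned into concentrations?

Ordinarily one inverts lag = a − b log₁₀(c), which wrongly credits every lag difference to concentration. Shortening the lag by d multiplies the estimate by 10^(d/b).

In one assay at least, freezing recombinant fibrils in water makes d positive and largest at low c, so no constant corrects it. Freezing them in CSF has no obvious effect. However, CSF itself can hasten or delay seeding, and donors differ.

Therefore match each unknown's diluent and freezing history in its standards, gauge donor spread by spiking one low dose into several donors' seed-negative CSF, and report cross-donor concentrations as approximate.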